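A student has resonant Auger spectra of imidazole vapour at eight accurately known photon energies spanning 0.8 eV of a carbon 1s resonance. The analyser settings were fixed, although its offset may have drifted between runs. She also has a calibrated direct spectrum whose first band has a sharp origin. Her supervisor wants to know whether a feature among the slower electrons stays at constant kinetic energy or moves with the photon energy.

The scan covers only 0.8 eV, so calibration errors of one or two vibrational spacings could seriously distort the slope.

Question 1. Why might aligning on the sharp origin mislead her?

Nuclear motion in the core-excited state can obscure that origin. Choosing an excited level by mistake raises kinetic energies by up to a few tenths of an eV. Because the error varies with photon energy, it can mimic or mask dispersion.

Question 2. What should anchor the spectra?

She needs the isolated one-hole band whose envelope changes least and retains a measurable peak, even a broad one. She finds it by overlaying resonant and direct bands at matched resolution for all eight energies, freely scaling and shifting them. If none is stable, she needs a calibrant gas.

Question 3. How does she obtain the slope?

She takes that peak's direct binding energy, BE_ref, and its resonant position, KE_ref, then adds Δ = (hν − BE_ref) − KE_ref to each axis. After checking that Δ does not follow the absorption, she plots the feature's corrected kinetic energy against hν. A slope of zero means constant kinetic energy, and a slope of one means constant binding energy.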